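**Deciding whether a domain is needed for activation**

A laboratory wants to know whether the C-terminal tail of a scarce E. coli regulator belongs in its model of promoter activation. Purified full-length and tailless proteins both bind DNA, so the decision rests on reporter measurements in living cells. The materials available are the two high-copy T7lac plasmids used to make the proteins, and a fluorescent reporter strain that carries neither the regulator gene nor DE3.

Test the existing plasmids first. Immediate subcloning assumes that they cannot be regulated without T7 polymerase, yet they can give IPTG-dependent expression exceeding native amounts. Grow transformants with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, harvest at equal density, and immunoblot against a total-protein reference. Compare fluorescence at doses that equalize the two proteins, including empty vector at each. Only then does lost activation implicate the tail. Support for this shortcut is limited, and an undetectable or unresponsive band calls for a host-recognized promoter.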